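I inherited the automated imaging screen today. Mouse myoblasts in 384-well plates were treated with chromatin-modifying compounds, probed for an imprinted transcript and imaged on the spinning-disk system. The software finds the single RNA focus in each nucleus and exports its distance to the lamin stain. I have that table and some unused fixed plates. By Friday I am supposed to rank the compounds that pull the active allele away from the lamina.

What did the software actually locate? It found a pile of RNA. A compound could shift that pile while the gene stayed put, and replicate wells would agree perfectly. I know of little evidence on how common displaced foci are, so I need to see the locus too, in both treated and untreated cells.

I'll hybridize a biotinylated probe without denaturing, deposit tyramide to preserve the signal, then permeabilize again, denature and add a DNA probe in a second colour. I'll include RNase wells and a transcript known to stay at its gene.

From stacks showing both alleles, I'll calculate each focus's centre-to-centre distance to the nearer one, √(Δx² + Δy² + Δz²). Three of our 0.3 µm z-steps suggest a 0.9 µm cutoff, provided the control transcript passes. I'll record the distribution and the fraction inside it.

If foci consistently sit at a locus, I can rank compounds using the tagged DNA signal. If many don't, I need another validated tag, because the nearest allele needn't be the source. Without this check, Friday's table gets the heading "RNA focus position; allele position undetermined."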